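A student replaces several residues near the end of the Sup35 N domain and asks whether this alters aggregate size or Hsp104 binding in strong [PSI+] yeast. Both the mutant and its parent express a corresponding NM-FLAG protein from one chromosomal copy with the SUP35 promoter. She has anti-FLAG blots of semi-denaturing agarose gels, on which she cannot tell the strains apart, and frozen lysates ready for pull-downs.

**1. What can she conclude from her blots?**

She can report no detectable size difference in the presence of NM-FLAG. The mutation's own effect remains open. NM lacks the folded C domain and can alter the aggregates it joins enough to cancel a size shift. Using one copy, the native promoter and the same mutation does not prevent this, and more replicates would repeat the error. A hidden effect is not guaranteed, however. Masking is established for only one deletion, in strong [PSI+] and one background.

**2. Which strains should she compare next?**

The deciding comparison is parent against mutant with no tracer at all. She should match their Sup35 levels, repeat the agarose gel and detect with a Sup35 antibody.

For pull-downs, she should build full-length tracers with the appropriate allele and a small epitope between M and C. She then runs the tagged and untagged pairs together, accepting the tag only if the difference keeps its direction and approximate magnitude. Lysates from those validated strains replace her frozen ones.

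**3. How should she measure binding and check a doubtful shift?**

She heats lysate aliquots in SDS at 53°C and 100°C and measures the Sup35 entering an SDS-polyacrylamide gel. The soluble fraction, s, is the 53°C signal divided by the 100°C signal. Because the beads also collect soluble protein, she calculates:

Binding = co-captured Hsp104 / [captured Sup35 × (1 − s)].

To check a small or missing shift, she grows tracer-free cells in 3 mM guanidine hydrochloride for about 12 hours, depleting heritable seeds without curing the cells. After washout, she counts seeds as they recover. Provided conversion is unchanged, slower recovery with larger aggregates and more soluble Sup35 indicates impaired fragmentation. Steady-state counts may overlook this defect, while a weakened Hsp104 allele may make it clearer.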